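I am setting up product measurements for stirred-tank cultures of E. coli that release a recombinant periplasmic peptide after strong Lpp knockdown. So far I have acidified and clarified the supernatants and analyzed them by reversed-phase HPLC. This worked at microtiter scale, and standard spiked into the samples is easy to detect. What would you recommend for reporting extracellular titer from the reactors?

Make Tricine SDS-PAGE your primary assay. Under these conditions, acid treatment and HPLC can overlook almost all released peptide, probably because it sits inside outer membrane vesicles. Neither a free spike nor success in plates demonstrates extraction from reactor vesicles.

Remove the cells, then heat the otherwise untreated supernatant in SDS buffer. Quantify the intact Coomassie-stained band against purified standards on the same gel, staying within their linear range. Band micrograms per microliter of original supernatant equals g/L. Rely on HPLC only after it reproduces those values in early, middle and late reactor samples.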